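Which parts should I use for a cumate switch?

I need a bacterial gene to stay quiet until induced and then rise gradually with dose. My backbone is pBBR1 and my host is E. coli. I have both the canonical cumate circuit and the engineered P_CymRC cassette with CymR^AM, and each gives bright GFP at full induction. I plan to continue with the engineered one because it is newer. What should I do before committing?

Best answer: Change two residues first. CymR^AM carries S110G and A171V, which raise uninduced expression on pBBR1, even in E. coli. It also responds at lower cumate concentrations, leaving a narrower range to titrate. A171V causes the most leak, and S110G only partly offsets it. Both lie outside the DNA-binding domain, but that does not protect repression. Brightness at full induction reveals none of this.

1. Keep P_CymRC and the engineered cassette, including the codon-optimized repressor gene, and restore both Ser110 and Ala171. This version is called CymR^GV, although its residues are wild type. Expect it to be tighter than either circuit you have.

2. Compare all three in your host on the same backbone. If the order is unexpected, put the substitutions into canonical CymR as well as removing them from the evolved gene. That separates protein effects from promoter and codon effects.

3. Run a solvent-only control and doses from a few micromolar to about 200 µM, going higher if output is still climbing. Calculate (fluorescence − blank fluorescence)/(OD600 − blank OD600). Assess the baseline, the maximum and the width of the graded region separately.

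4. Examine uninduced cells by western blot, since GFP can miss meaningful leak. Then express an enzyme in a strain lacking it and compare uninduced product with an enzyme-free control. Product can appear without a visible band. If that much activity matters, try single-copy integration and test again.

5. For physiology, grow strains carrying the empty circuit and the circuit-free backbone, each with and without cumate. The repressor itself can shift the proteome, so uninduced cells may not be neutral controls.

Support for this ranking is limited to one backbone in two species, and copy number or repressor abundance could alter it. A host that degrades cumate needs its own validation. CymR^AM remains reasonable if low-dose sensitivity ever becomes your priority.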